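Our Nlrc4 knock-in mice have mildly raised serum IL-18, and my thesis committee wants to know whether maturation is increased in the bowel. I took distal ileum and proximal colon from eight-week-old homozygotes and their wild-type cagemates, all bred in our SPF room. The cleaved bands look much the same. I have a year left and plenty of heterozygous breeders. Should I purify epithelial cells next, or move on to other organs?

Stay with the bowel, and book germ-free rederivation now, since it takes several months with breeding. Resident bacteria stimulate so much intestinal IL-18 that your blots cannot exclude a small mutant contribution. Sharing a cage simply gives both genotypes the same high background. Removing the microbes should bring wild types close to zero, while production caused by the mutation may continue. Your serum finding makes this worth trying.

Have the gnotobiotic unit place heterozygous embryos in germ-free foster mothers, then mate the heterozygous offspring to produce homozygotes and wild-type siblings. These must stay in isolators until collection, with sterility documented by both culture and 16S PCR.

Breed a parallel SPF cohort so that you finish with four groups, all eight weeks old and balanced for sex. Use the variability of your existing samples to choose the numbers. Keep the SPF arm even if money is tight, because an allele that depends on microbial ligands could go quiet in the isolator.

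At harvest, take serum and snap-freeze flushed, weighed, full-thickness ileum and colon. Skip the epithelial purification, which may leave only precursor detectable. Run all four groups in the same immunoassay, expressing IL-18 per milligram of protein, and load one animal per blot lane.

Look first at the wild types, whose tissue IL-18 should be much lower without microbes. Next, calculate the mutant excess over wild type in each housing condition, separately for ileum and colon. Subtract the SPF excess from the germ-free excess and report this interaction with its confidence interval. Finally, check that the mutants' 18 kDa band is stronger, because more 24 kDa precursor alone is not increased maturation.

Tell your committee that this strategy has little evidence across alleles, and that the interaction tests whether it applies to yours. Even a clear increase would leave the producing cell, the role of caspase-1 and any link to disease open.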